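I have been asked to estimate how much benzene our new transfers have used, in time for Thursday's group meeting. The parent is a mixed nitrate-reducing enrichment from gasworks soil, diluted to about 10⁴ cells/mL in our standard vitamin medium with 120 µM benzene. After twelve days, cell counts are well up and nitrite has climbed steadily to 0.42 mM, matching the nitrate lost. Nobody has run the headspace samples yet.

Dividing by 10 to 15 would give roughly 30–40 µM, but who made that nitrite? After such dilution, other community members can grow first, apparently on additives such as vitamins. A steady rise matching nitrate loss fits that phase, whereas benzene degradation tends to coincide with slower accumulation. I will report nitrate-reducing activity, with probably little or no benzene consumed. Then I will measure benzene by gas chromatography against uninoculated bottles. Since the vitamin explanation rests on timing, I also need benzene-free and vitamin-free controls.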